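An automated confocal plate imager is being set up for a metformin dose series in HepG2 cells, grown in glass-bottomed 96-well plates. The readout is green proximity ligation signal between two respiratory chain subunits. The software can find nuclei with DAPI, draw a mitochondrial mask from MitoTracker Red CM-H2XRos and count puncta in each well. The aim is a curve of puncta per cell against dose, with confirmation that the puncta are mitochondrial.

The plate map follows from what produces a punctum. At dose d, write the dye-free count per cell as M(d) × q(d), where M is mitochondrial content and q is detectable puncta per unit of content. Preloading this MitoTracker can remove a fraction L(d), giving

stained count = M(d) × q(d) × [1 − L(d)].

Normalizing to vehicle leaves the unwanted multiplier [1 − L(d)]/[1 − L(0)]. Metformin can alter membrane potential, which governs dye uptake, so that multiplier may vary with dose and bend the curve. Imaging more wells will not average it away. We need wells where L is zero, and other wells to supply location and M.

1. At every dose on every independent plate, assign counting wells and matching marker wells. Withhold MitoTracker from the counting wells and from negative controls, which should omit a primary antibody and ideally include cells missing one subunit.
2. Give live cells in the marker wells 500 nM dye for 30 minutes.
3. Treat the whole plate with 4% paraformaldehyde, then 0.1% Triton X-100. Continue with blocking, overnight primaries, PLUS and MINUS probes, ligation, amplification and DAPI.
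4. In counting wells, image the full cell depth and make maximum projections. Fix one threshold from the controls. Puncta divided by nuclei gives M × q, the curve you want.
5. In marker wells, assess overlap slice by slice, since projection merges objects at different depths. Exclude their counts from the curve.
6. Obtain M from mitochondrial volume in marker wells or, preferably if potential shifts, from immunostained area in further wells. If M varies, also plot q as mean dye-free count divided by mean M.

Little is known about the size or cause of L, and it is not established for lower dye concentrations, other dyes or other detection reagents. Before merging the two well types, image both identically and calculate L = 1 − stained count/unstained count at each dose. Merge them only if L is nearly constant and small compared with the drug effect. An antibody mask such as TOMM20 must pass that check too.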